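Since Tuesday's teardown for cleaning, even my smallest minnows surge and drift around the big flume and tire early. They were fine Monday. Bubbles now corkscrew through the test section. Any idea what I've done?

You've most likely left out the flow straightener, or put it back loose or in the wrong place. Corkscrewing bubbles mean that swirl from the propeller is reaching the test section, so the minnows are wasting energy holding position.

Unplug the motor and check these in order:

1. Find the honeycomb, starting with the drying rack. It belongs upstream of the test section, with its cells parallel to the flow and no gaps around the edges. Reseat it, rinse out any blocked cells and shake out trapped air underwater.
2. Compare the screens and turning vanes with the manual or an old photo. A missing screen or reversed vane can send a jet down one side, so restore each to its original position.
3. Look at the water level and propeller. If the bubbles themselves are new, low water or a loose seal may be letting air in. Top up, reseat the seals and make sure the propeller is secure and facing the right way.

Then run the flume without fish, holding a rod with short threads tied along it at several positions in the test section. The threads should stream straight and fairly steadily at both low and high speeds. If they lean in opposite directions at the top and bottom, you still have swirl, while one slack side suggests a blockage or misplaced vane.

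If the honeycomb is lost or crushed, a tightly packed bundle of drinking straws, about 5 to 10 cm long and held between mesh, makes a good substitute. It needs to fill the whole cross section.

Recalibrate water speed against motor setting before you restart, since Monday's calibration may no longer hold. Set aside all trials since the teardown, and give those fish at least 48 hours' rest before retesting. Once it's running properly, photograph the assembly and mark each part's orientation for the next cleaning.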